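Dark, drug-rich pigment clings to a freshly dissected rat retina and inflates its measured drug content. Ninety minutes in formalin lets the layers part more cleanly. The soak might be expected to wash the drug out, yet pigmented eyes lose little, for reasons not established. Albino eyes lose more.

Ethanol-preserved milk offers a similar surprise. Digesting away the animal's DNA ought to destroy the DNA of ethanol-damaged bacteria too, but enough can remain for sensitive sequencing. Nobody knows why. In both cases, presuming a loss would rule out a useful method.

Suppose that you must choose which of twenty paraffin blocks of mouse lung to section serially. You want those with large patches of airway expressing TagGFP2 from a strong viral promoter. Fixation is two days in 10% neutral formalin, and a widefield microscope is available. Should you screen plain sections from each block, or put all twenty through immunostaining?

The case for staining everything rests on an untested belief that processing leaves nothing to measure, although detection often needs only a remnant. Fixation and embedding take the place of the formalin soak and the ethanol, and fluorescence that of the drug and the DNA. Dismissing it could cost two days for a choice that plain sections would settle.

Start with plain sections. Strongly expressed TagGFP2 can stay visible after this processing, probably because there is so much of it. As with the albino eyes, there are exceptions: results differ between labs, even with strong expression.

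1. Cut 5 μm sections, including known positive and reporter-negative lung. Save adjacent sections.
2. Melt the wax at about 60°C, and clear in xylene twice for 3 minutes.
3. Rehydrate in 95% ethanol, 75% ethanol and water, 3 minutes each.
4. Mount in aqueous antifade with DAPI, without retrieval.
5. Image through FITC filters at matched settings.
6. Immunostain a neighbour of the known positive to compare distributions, and do likewise before rejecting a faint or blank block.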